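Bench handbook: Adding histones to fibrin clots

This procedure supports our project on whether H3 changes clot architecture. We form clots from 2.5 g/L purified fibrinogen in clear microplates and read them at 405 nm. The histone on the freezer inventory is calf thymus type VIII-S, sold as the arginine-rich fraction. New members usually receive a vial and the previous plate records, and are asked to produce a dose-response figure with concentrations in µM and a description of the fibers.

1. Choose the reagent to fit the claim. Use recombinant or individually purified H3 for any conclusion about H3, and reserve type VIII-S for questions about core histones together. This choice matters most, because the fraction is likely to be dominated by H4 and H2 variants. Do not even call it H3-enriched.

2. Prepare the fraction in mass units. A series of 0, 20, 50 and 100 mg/L covers a range in which fibrin effects are measurable. Write "mixed core histones" and the lot number on each record so that nobody mistakes it for a single protein.

3. Send each lot for tryptic LC-MS/MS. Combine variants into families and count shared peptides once to avoid inflating their totals. A small H3 signal is expected and does not mean that digestion failed.

4. Confirm the proportions by 15% SDS-PAGE or quantitative immunoblotting alongside purified standards. Trypsin cuts H3 into short pieces that the analysis can miss. Our expected ranking comes from a single laboratory, so replace it with your own findings if they differ.

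5. Calculate molarities only once mass fractions are known. Use µM = mass fraction × total mg/L ÷ kDa, taking 15.3 for H3, 11.3 for H4, and about 14 for H2A or H2B. For example, if H3 made up 5% of a lot, 100 mg/L would supply about 0.33 µM. Assuming purity would overstate that twentyfold. Verified single histones need no such correction.

6. Include histone-free clots under identical conditions. The fraction can thicken or thin fibers, and the size of its turbidity effect varies for reasons that remain untested. Controls show what your lot does, but clot behavior cannot tell you what it contains.

7. Obtain electron micrographs before describing fibers as thicker, because a cloudier clot does not by itself demonstrate a larger fiber diameter.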